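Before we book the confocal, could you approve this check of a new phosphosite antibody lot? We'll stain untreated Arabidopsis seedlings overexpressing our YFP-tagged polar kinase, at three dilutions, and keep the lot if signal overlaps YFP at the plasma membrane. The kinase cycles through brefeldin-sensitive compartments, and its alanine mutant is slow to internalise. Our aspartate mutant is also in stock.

Overlap is a fair test only when both labels see the same molecules. A tag stays on throughout a protein's travels, but a removable modification may be present for just one leg.

Your alanine mutant suggests that this is the inward leg, so you could return a good lot for failing to stain the membrane.

I wouldn't run it yet. The brightest wild-type pool can be antibody-negative, with phosphorylated kinase probably too transient to see until trapped. Add seedlings treated with 10 µM brefeldin A for 30 minutes, and look for internal overlap that identically treated alanine and knockout controls lack.

Blot wild-type, dephosphorylated, alanine and aspartate proteins with the new lot too. If it specifically recognises the mimic as well as the phosphorylated form, test membrane overlap in the aspartate line, whose permanent epitope can stain where wild type stays blank.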